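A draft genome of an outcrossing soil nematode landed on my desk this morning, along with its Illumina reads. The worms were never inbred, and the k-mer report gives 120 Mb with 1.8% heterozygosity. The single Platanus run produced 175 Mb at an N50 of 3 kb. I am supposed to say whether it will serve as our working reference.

Ordinarily I would discard everything under 1 kb, but that could bury a failed assembly. Shattering can add about 50% in redundant bits while real sequence drops out.

Instead I will realign the reads, strip duplicates, and compute depth and SNPs per assembled base. I expect about 1.8% heterozygosity, and depth near mapped bases divided by 120 Mb. If both fall short, alleles probably separated. Wherever both run high, I will suspect collapse.

Since one notch in k-mer step can trigger this, I will put neighboring values through the same test before choosing our reference.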